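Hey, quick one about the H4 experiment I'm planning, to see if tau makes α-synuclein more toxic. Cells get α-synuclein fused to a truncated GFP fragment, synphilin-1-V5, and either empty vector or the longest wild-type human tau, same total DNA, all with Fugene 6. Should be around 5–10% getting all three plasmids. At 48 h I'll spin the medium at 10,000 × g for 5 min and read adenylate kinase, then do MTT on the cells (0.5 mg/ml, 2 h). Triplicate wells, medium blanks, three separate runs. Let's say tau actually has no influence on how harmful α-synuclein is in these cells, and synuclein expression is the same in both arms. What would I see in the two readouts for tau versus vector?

Adenylate kinase leaks from cells with damaged membranes, while MTT reports the reducing activity of the remaining cells. Both sum over the whole well, where most cells will be untransfected. Tau could separate the arms if it were toxic by itself, but wild-type tau is generally well tolerated by dividing cell lines over 48 hours, and only a minority of your cells will express it, so I'd expect little contribution. Any damage from Fugene, DNA load or synuclein is shared by both arms.

You should therefore see essentially the same adenylate kinase release and MTT signal, with blank-subtracted tau/vector ratios near 1 and ordinary scatter across the three runs.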